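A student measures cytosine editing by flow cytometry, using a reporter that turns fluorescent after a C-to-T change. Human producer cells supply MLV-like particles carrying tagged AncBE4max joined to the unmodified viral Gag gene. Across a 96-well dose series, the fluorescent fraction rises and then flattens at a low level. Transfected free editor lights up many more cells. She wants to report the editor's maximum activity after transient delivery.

**1. Does the plateau measure the enzyme's maximum?**

It need not. Helper Gag-Pol makes particles even without editor, and poorly filled particles could saturate uptake. The transfection control omits Gag, whose native coding sequence can hold back the whole fusion. A cytometer cannot distinguish scarce enzyme from slow enzyme.

**2. What should she build and measure?**

She should rewrite the fusion's Gag in human-preferred codons, leaving the protein sequence, remaining fusion elements and helper untouched. After producing both versions together, she should divide editor, measured by tag ELISA, by capsid, measured by p30 ELISA. She should then repeat both dose series and compare the reporter and several genomic sites at an equal dose. Recoding can about double editor content, though support comes from few cell lines.

**3. How should she interpret the outcome?**

A joint rise in cargo and editing shows that supply was limiting. Unchanged cargo sends her to fusion expression and the fusion-to-helper ratio. Extra cargo alone points toward guide loading, release, uracil repair or deamination. Any efficiency she reports belongs to the formulation tested.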